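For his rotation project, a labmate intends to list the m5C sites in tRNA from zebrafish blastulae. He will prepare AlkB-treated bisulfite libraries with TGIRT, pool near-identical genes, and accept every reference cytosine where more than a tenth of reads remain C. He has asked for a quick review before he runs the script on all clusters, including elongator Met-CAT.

A cluster's counts come from several genes, which need not share the reference base. Met-CAT mixes C20 and U20 members and retains C there, probably because TGIRT misreads a modified uridine. His threshold could therefore accept a site with no m5C, and correcting for dilution by U members would inflate it.

He should add a step listing every expressed member's base at each candidate. Wherever C and U are mixed, the script should output "unresolved C retention", leaving it uncalled and uncorrected until he has traced the Cs to particular members.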